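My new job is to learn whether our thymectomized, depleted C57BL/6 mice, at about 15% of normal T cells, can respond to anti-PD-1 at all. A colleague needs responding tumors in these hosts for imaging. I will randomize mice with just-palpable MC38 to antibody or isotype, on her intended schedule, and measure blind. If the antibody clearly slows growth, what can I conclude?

This sets a low bar for a compromised animal, and clearing a low bar can disguise a large loss of reserve. Residual T cells can suffice against tiny MC38 tumors, making depleted mice look as capable as shams. To measure their impairment, I would have to check several sizes, given the disagreement between laboratories, and perhaps add chemoradiotherapy.

But the disguise misleads only someone claiming that the hosts are equivalent. I am asked whether a response is possible under my colleague's conditions. My mice may well have a hidden deficit, and it couldn't turn that yes into a no.

I will run the two arms as planned. If growth clearly slows relative to isotype, I will tell her that these mice can respond when treated at first palpability, and that she can image on that schedule.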